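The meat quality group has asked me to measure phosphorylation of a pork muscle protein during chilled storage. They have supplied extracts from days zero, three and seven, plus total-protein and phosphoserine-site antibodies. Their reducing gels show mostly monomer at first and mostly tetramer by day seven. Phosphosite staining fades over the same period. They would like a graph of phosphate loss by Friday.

I notice that the signal fades just as the protein becomes an SDS-resistant tetramer. Such assemblies can cover a phosphosite on the blot while the total-protein antibody still binds. Densitometry alone could therefore mistake poor access for dephosphorylation. There is little evidence on how widespread this is, so I'll test it by comparing every day as monomers.

Day seven is the place to work out conditions. I'll immunoprecipitate with phosphatase inhibitors, portion the beads evenly and reserve one tube for their standard preparation. For the others, I'll start with 5, 15, 30 and 60 minutes at 95°C in 2× SDS loading buffer with 200 mM DTT. I'll take the shortest incubation that clears nearly all tetramer while building up monomer. If protein disappears instead, I'll lower the temperature and extend the time.

Then every storage day gets that treatment and both antibodies, alongside its standard preparation. Day zero will show whether the phosphosite tolerates the heating. If day seven regains signal on its released monomers, at least some apparent loss was concealment.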